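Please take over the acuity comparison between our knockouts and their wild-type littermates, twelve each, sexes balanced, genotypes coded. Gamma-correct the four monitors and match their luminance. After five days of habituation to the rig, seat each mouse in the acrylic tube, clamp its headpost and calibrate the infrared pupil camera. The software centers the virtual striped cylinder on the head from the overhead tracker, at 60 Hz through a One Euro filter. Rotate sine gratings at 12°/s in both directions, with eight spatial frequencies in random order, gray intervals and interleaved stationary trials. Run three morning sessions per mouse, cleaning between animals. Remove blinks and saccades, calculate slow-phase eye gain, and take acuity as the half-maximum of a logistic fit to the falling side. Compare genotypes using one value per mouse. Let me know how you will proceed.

What could make a knockout look less sharp-sighted than its littermate while seeing equally well? I start with the tracker, because a One Euro filter introduces a lag that depends on movement speed. In freely moving mice, a more restless genotype could receive a less accurately centered cylinder, and therefore different spatial frequencies. Here the headpost is clamped, so the filter settles on a constant position and has essentially nothing to lag behind. It also acts on head position, leaving the measured eye velocity untouched.

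Next I consider the eye itself. The knockout might alter eye size or oculomotor strength, either of which could change apparent gain. Calibrating each mouse addresses the geometry, and a half-maximum taken from that animal's own curve is unchanged when all its gains are scaled equally. Stationary trials show whether spontaneous drift is passing for tracking, and testing both directions exposes any directional bias.

At a fixed 12°/s, finer gratings also have higher temporal frequencies, so a slow retina could contribute to the falloff. At roughly 0.4 cycles per degree, however, that is only about 5 Hz, within the ordinary range of mouse vision and far below monitor refresh rates. Nothing given suggests a temporal defect, so I regard this as part of what optokinetic acuity means. Gamma correction and luminance matching limit unintended brightness cues, while habituation, gray intervals and random order keep stress or fatigue from selectively depressing responses to the finest gratings.

I am fairly confident that none of these risks is large enough to warrant a change, so I will proceed as planned. After five days of habituation, I will run three calibrated, head-fixed morning sessions per mouse, presenting all eight frequencies in both directions with the stationary trials. I will then remove blinks and saccades, calculate slow-phase gain, fit the falling side, and compare the twelve knockouts with their twelve littermates using one half-maximum value per animal.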